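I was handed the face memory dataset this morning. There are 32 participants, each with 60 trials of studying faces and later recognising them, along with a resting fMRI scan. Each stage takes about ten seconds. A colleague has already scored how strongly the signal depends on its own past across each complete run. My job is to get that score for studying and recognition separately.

I'll need to stitch equal, onset-aligned segments together for each stage, then take the log-log slope from detrended fluctuation analysis. Stitching generally pushes that exponent up, close to similarly cut rest, so using my colleague's whole-run scores as a baseline would confuse processing with memory.

My reference will instead be rest, chopped into equally long pieces, shuffled and trimmed to the same total length. I'll fit every series over one straight range of small scales. Then I'll contrast studying, recognition and that reference region by region, since averaging across the brain could bury the differences.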